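A cell biologist would naturally assume that disabling an important sorting factor must slow protein export from the Golgi. Yet the cargo can drain away through apparently unsorted tubules, sometimes right on schedule, and the factor looks unimportant.

Likewise, a botanist tracks a silencing RNA between cells by the bleaching around leaf veins. Mutants with faulty movement still bleach, probably because the RNA also rides the sap. Both assays record that a journey was completed, when there are two ways to complete it.

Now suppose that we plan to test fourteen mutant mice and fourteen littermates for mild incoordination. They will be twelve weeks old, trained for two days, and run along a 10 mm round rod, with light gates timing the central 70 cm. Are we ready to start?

Ask what those gates can see: a departure and an arrival. Whenever a substitute delivers the same ending, damage to the usual means is understated. Walking is our sorted export, or our cell-to-cell movement, and crawling is our tubule, or our sap. A clumsy mouse can sometimes crawl as fast as its littermate walks, and we would pronounce it normal.

So we aren't ready. Film three trials each at 12, 10, 8 and 6 mm. Blind to genotype, label every trial walk, crawl or fail before interpreting times or slips. Compare walking success, times and slips at each diameter, since the difference may show only on middling rods or only on the thinnest. Labs get mixed results here, so check your own line by comparing crawled and walked times on the same rod.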